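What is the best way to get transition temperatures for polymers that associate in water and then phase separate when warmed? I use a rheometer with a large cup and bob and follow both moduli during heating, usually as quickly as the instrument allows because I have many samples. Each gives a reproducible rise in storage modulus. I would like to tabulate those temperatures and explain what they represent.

Start by varying the heating speed between about 0.2 and 2 °C/min, replacing the sample each time. Tabulate only onsets from the slow end, where they level off. Quick runs can be reproducibly wrong, and although people expect overestimates, underestimates happen too, conceivably because the liquid outpaces the thermometer. Not every laboratory sees this, so let your own series reveal the direction, backed by a probe in the liquid.

As for meaning, the rise can signal an associated, pre-gel state. Gelation and cloudiness may both come later, and each needs its own measurement.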